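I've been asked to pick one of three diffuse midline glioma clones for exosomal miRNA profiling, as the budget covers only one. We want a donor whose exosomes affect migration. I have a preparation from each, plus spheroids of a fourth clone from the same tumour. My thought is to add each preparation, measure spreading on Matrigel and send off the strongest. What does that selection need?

Untreated spheroids of this tumour show no detectable migration response to sibling exosomes, whereas those slowed by the release inhibitor GW4869 partly recover. My screen could therefore end up ranking noise.

I'll run every preparation and a no-exosome control with both DMSO and GW4869, maintaining a dose that reduces release but spares viability. After normalising to starting area, I'll compare gains over GW4869 alone. Rescue will mean activity in inhibited cells, without showing that a miRNA carries it. The donor with the clearest repeatable rescue goes for profiling.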